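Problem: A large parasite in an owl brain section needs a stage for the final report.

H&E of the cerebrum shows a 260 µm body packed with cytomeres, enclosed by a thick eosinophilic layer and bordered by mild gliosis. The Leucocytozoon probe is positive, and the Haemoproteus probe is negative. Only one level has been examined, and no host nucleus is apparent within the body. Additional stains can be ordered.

Most people order a collagen stain to show a capsule and then report a megalomeront. However, vessel walls also contain collagen, and a vessel distended by ordinary meronts can reach this size.

Order alpha-smooth muscle actin instead, on a 2 µm section adjacent to those for H&E and hybridization. Use pH 6 citrate retrieval (97 °C, 20 minutes) and clone 1A4 (1:500, 30 minutes), adjusting the dilution by nearby normal vessels. Inspect the wall for labeled smooth muscle or pericytes.

Then seek a flat or cuboidal lining, erythrocytes behind an intact wall, branches joining capillaries, and grape-like meronts. Actin alone is insufficient because capsule myofibroblasts may also label.

If labeling and anatomy both indicate a vessel, report an intravascular meront cluster, with its overall diameter, the gliosis and any occlusion. If deeper cuts reveal one enlarged host cell with a huge nucleus, report a megalomeront. Otherwise, state that the stage is undetermined. Experience with this distinction is limited, so require several concordant features on more than one section.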